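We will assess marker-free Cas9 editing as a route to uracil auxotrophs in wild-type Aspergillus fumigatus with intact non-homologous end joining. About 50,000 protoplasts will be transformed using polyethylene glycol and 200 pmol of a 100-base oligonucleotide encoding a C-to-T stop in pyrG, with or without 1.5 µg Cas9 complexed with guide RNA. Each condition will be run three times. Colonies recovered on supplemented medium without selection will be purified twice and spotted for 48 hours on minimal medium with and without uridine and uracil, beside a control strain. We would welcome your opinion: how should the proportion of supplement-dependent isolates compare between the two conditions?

Let's start with what oligonucleotide editing relies on. It works most easily in cells such as budding yeast, which favour homologous repair and readily form clonal colonies. Our fungus favours end joining, so some Cas9 cuts will produce insertions or deletions instead of the intended stop. These could be a substantial share of the mutants, and they would look identical on our plates. However, we are comparing supplement dependence, and either kind of pyrG knockout counts. End joining therefore limits what we can say about precision without undermining the comparison.

We also rely on recovering edited nuclei without selection. Many protoplasts will take up no Cas9, and some contain several nuclei, allowing a wild-type nucleus to complement an edited one. Purifying twice through uninucleate conidia resolves those mixtures, though it can discard the edited lineage. These losses would erase the difference only if editing were too rare for the number of colonies screened. At 1%, for example, 300 isolates give us about a 95% chance of finding at least one. Direct delivery of active Cas9 with abundant donor makes a detectable yield plausible, and adequate uridine and uracil should let the mutants recover.

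We should therefore expect a higher proportion of supplement-dependent isolates with Cas9, probably a small minority, at a rough guess a few percent. The oligonucleotide alone should give none or almost none, because incorporation without a break and spontaneous inactivation are both rare. True auxotrophs will grow only on the supplemented plates, while the wild type grows on both. We should sequence pyrG before reporting any of them as precise C-to-T edits.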